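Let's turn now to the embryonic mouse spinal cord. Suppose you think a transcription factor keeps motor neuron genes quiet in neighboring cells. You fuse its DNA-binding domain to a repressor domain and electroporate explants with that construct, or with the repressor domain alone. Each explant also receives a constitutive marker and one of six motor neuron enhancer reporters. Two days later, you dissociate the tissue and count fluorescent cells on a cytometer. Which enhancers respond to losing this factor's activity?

Before answering, ask what an irrelevant enhancer would have done. A dominant-negative fusion can raise reporters broadly, perhaps through nonspecific activation or increased differentiation. Comparing with the repressor domain alone leaves that rise in your data, and a significance test will happily detect it. An enhancerless plasmid may stay nearly dark throughout and give you no warning.

So you add a yardstick: an enhancer from an unrelated spinal cell type, where your factor controls neither the enhancer nor the cells. Put it in the same backbone, make sure it gives countable signal, and run it with both effectors.

For every reporter, take the mean percentage of marked cells that express it with the fusion, and divide by the mean with the repressor alone. Then divide each candidate's fold change by the yardstick's. You claim specific upregulation only if the rise is significant and this ratio is clearly above 1 in two independent experiments.

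Background can be around two- to fourfold, but the evidence is narrow and may not carry over to spinal cord. Your yardstick tells you your own figure.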